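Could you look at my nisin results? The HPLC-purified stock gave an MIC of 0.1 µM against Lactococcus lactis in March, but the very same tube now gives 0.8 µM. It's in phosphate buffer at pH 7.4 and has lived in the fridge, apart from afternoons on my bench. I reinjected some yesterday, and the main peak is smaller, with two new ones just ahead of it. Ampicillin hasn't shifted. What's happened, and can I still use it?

Your nisin has most likely degraded. It is unstable at pH 7.4, especially when warm, and the earlier peaks fit oxidized, hydrated or cleaved forms. Precipitation or adsorption may add to the loss, while the steady ampicillin MIC argues against an assay problem. Retire this tube from quantitative work and recheck recent results that relied on it.

1. Dissolve fresh material in 0.05% acetic acid or dilute HCl at about pH 3.
2. Freeze single-use aliquots in low-binding tubes at −80 °C, diluting into medium just before use.
3. Run a baseline HPLC trace and compare old and new stocks on one plate. A return to 0.1 µM confirms the stock was responsible.

If this is your only material, repurify the main peak, check its mass and requantify it before retesting.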